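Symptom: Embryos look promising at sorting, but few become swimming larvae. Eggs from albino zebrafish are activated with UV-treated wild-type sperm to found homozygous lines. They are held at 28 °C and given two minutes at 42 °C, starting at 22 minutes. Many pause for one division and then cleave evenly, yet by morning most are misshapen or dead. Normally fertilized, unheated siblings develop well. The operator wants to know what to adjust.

Likely cause: The shock lands as mitosis begins, when heat doubles the genome but is poorly tolerated. Chasing more stalls will not address this, and the established 13-minute start hits another sensitive stage.

Remedy: Move the start to 18 minutes, aiming for the roughly two-minute pause between pronuclear fusion and prophase. Keep the temperature and duration unchanged.

Calibration: Fix unshocked embryos every two minutes between 10 and 30 minutes, and identify the end of fusion with DNA, α-tubulin and γ-tubulin staining. Bracket that time in two-minute steps across several synchronized clutches, including 13 and 22 minutes for reference. Retain clean one-cell and two-cell stalls at 35–45 and 50–60 minutes. Count normal embryos at one day, then divide the number of those inflating swim bladders at five to seven days by the number treated. Verify 50 chromosomes and the absence of paternal pigment.

Limits: Expect substantial losses even with good timing. Support for better swim bladder inflation is modest, and improved survival to adulthood has not been shown, so track both in your own stocks.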